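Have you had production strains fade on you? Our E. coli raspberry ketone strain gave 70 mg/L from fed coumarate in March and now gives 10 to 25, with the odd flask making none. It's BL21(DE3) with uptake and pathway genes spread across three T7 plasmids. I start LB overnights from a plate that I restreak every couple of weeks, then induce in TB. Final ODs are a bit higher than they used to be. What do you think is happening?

Most likely your restreaking has selected for cells that have stopped producing. Leaky T7 expression is costly, so cells that lose a plasmid or acquire mutations weakening T7 polymerase expression take over. Higher ODs and occasional dead losses both fit.

Transform verified plasmids into fresh BL21(DE3), or return to a March glycerol stock. Test four to six colonies and freeze single use aliquots of a good producer, then start every run from one. Keep all three antibiotics present, add 0.5 to 1% glucose to plates and starters to reduce leakiness, and grow starters at 30 °C. If you use ampicillin, switch to carbenicillin and resuspend the starter in fresh medium to remove the accumulated beta-lactamase.

To see what happened, plate a poor culture without antibiotics and patch 50 colonies onto each drug separately. Missing resistance means plasmid loss. If all three persist, sequence the plasmids, and if they're intact, suspect the host.

Run the fresh and current strains side by side in triplicate. Should both do badly, make new coumarate and IPTG stocks and try another lot of TB. Your chromatograms will help too, since leftover coumarate points to uptake or the early enzymes, whereas accumulating hydroxybenzalacetone points to the reductase.

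If fading recurs even from frozen aliquots, consolidate onto fewer, lower copy plasmids or integrate the pathway.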